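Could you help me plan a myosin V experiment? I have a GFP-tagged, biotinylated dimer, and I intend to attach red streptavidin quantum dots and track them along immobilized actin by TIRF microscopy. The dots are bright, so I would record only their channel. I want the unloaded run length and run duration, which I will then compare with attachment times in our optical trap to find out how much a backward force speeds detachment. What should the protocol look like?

Record the GFP channel too, so that you can compare motors with and without a dot. A cargo that nobody pulls on can still change a run. One truncated kinesin-1 stays on its microtubule roughly half as long again when it trails 3 kb of free DNA, though that figure is loose. Whether a quantum dot does anything similar to myosin V needs checking, and dot-only movies cannot tell you.

1. Add few enough dots that many motors remain bare, and keep conditions such that a dot rarely carries two motors. Match the buffer and ATP to your trap assay.
2. Pick long filaments, long movies and gentle illumination, leaving room for runs well beyond the bare mean. Check that GFP bleaching is slow compared with a run.
3. Film both colors in about three independently prepared chambers.
4. Time every run in the GFP channel, using red only to classify it. Otherwise the brighter, more stable dot could win simply by being easier to follow.
5. Apply one minimum duration to both classes. For exponential durations with few runs cut short, the fitted mean is the average retained duration minus that minimum. Treat run lengths likewise, with a shared minimum distance.
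6. Divide the mean with a dot by the mean without. Resample the runs in each class with replacement, refit, and repeat a few thousand times to get a 95% interval. Collect more runs if it is wide.

If the duration ratio is tightly bracketed around 1, a single unloaded duration will serve. If the classes differ, the apparent effect of force depends on which you choose, so use your measured ratio to plan later movies. Unless you have shown a match, publish both unloaded values and divide your trap attachment time by each.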